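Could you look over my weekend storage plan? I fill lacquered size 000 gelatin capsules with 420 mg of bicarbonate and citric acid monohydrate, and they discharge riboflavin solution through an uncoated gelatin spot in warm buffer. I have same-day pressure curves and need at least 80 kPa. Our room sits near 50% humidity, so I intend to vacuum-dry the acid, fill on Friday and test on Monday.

Skip the vacuum drying. The acid's water helps generate gas quickly, and wet gelatin apparently weakens while it waits, so a slower capsule may burst at under half your present pressure.

On Friday, mix, fill, seal and foil-pouch everything in a glove box at 15–19% relative humidity. Heat-seal the pouches and leave them unrefrigerated, without desiccant. Expect comparable pressure on Monday, reached later. This rests on limited bench experience, so check five fresh and five stored capsules against 80 kPa. Should dried acid become necessary, protect the outlet with enteric polymer while pressure builds in simulated gastric fluid.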